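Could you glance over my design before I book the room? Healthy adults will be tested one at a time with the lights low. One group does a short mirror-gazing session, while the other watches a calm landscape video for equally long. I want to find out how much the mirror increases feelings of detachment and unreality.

Have your controls read a neutral factual article, with the same room, lighting and duration. Watching landscapes alone in low light can itself produce depersonalization/derealization in people with average or high trait dissociation, so subtracting that group's change would hide part of the mirror's effect.

Score detachment separately from absorption, which reading can also increase. Because evidence for reading is still thin, measure trait dissociation on another day and check that your readers' detachment stays flat from before to after the session at low, average and high trait levels.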